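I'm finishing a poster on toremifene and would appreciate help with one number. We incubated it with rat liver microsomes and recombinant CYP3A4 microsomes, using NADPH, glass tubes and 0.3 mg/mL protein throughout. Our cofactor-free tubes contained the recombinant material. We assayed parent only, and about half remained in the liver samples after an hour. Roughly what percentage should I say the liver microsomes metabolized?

Please give only the recovery and write "fraction metabolized undetermined." Even a rough estimate is unsupported. A hydrophobic drug's non-metabolic loss can differ by tens of percentage points between preparations, despite glass and matched protein, so your recombinant control could create all the apparent liver turnover. How often this happens is poorly established, so test it directly. Repeat each preparation with and without NADPH, in replicate. Within each, calculate 100 × (parent without NADPH − parent with NADPH) / starting parent, and report depletion only if it exceeds the scatter.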